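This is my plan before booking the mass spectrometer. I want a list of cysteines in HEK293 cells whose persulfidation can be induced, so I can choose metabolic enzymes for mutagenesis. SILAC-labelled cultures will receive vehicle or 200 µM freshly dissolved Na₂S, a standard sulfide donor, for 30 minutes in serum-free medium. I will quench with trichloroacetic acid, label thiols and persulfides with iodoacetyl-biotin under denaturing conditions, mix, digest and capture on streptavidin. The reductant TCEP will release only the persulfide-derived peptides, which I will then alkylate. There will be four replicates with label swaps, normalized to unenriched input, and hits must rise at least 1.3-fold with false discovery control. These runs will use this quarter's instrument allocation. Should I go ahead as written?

The allocation is spent once, so I need to follow what each reagent will really do. Iodoacetyl-biotin turns a thiol into a thioether and a persulfide into a disulfide, and TCEP cleaves only the latter. Peptides joined by ordinary disulfides to captured partners could also elute, but an unchanged background should give ratios near one. Leftover sulfide could consume the probe, although acid precipitation and washing should remove it. Protein abundance changes are covered by the input.

What about the donor itself? Sulfide and a cysteine thiol both contain fully reduced sulfur, so they cannot form a persulfide without an oxidant. Induction must come through existing sulfenic acids or disulfides, contaminating polysulfides, or cellular sulfide oxidation. Fresh Na₂S minimizes the polysulfide and also escapes as gas. Mitochondrial sulfide:quinone oxidoreductase does generate glutathione persulfide, so some induction is plausible, but I cannot assume it will be broad.

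Sulfide is also a respiratory poison. I know it inhibits cytochrome c oxidase well below 200 µM, which would back up the quinone pool that its own oxidation depends on. This dose could therefore limit the main route to persulfides while disturbing redox metabolism. The risk is a nearly flat set of ratios, with a few hits reflecting previously oxidized sites. Label swaps and false discovery control cannot rescue a weak stimulus.

Does my question require sulfide specifically? It does not, since I want inducible cysteines to mutate. A sulfane sulfur donor such as Na₂S₂ transfers sulfur directly to reduced thiols. It can also create disulfides and longer sulfur chains, so the hits remain candidates, but that suits a selection screen. I am sure of the oxidation chemistry and only moderately sure that Na₂S would disappoint in these cells, since reported results vary, with longer sulfide treatments clearly raising total persulfidation in other cells.

I will not book the runs as written. I will switch to fresh Na₂S₂ and first run a small dose series, capturing undigested proteins and comparing TCEP eluates with vehicle on a gel. Once a tolerated dose gives a clear increase, the SILAC experiment can proceed with that dose.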